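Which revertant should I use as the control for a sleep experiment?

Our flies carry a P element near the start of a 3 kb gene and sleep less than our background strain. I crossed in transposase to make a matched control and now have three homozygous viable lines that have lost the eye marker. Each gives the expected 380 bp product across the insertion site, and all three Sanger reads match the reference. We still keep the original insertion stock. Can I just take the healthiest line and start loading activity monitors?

Sequence further out before you choose. A P-element excision line can be flawless at the insertion site and yet have a few bases inserted or deleted 1 to 2 kb away. Your 380 bp product would miss that. If such a change impaired the gene, your control might also sleep poorly, and you could wrongly conclude that the insertion had nothing to do with sleep.

1. Prepare DNA from homozygous adults of all three lines, the original insertion stock and the background strain.
2. Design overlapping amplicons that reach at least 2 kb in each direction and also cover the full transcription unit and promoter. For your gene, that means roughly 5 kb. In the insertion stock, pair flanking primers with primers in the element to read the two junctions.
3. Sequence all the products, even those of exactly the expected size. This matters most, because an agarose gel will not resolve a difference of a few bases.
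4. Align each line against the parental chromosome. Comparing only with the reference would mix up old strain polymorphisms and new damage.
5. Retest every change unique to a line using a separate PCR. Don't dismiss one for being short or outside the coding sequence.
6. Choose a line that matches the parental flanks throughout, and state the interval you verified when you publish.

Meanwhile, label the vials as having lost the element, with the site intact and the flanks unsequenced. Normal expression by qPCR is no substitute, since a small lesion can leave RNA abundance unchanged.

The evidence for these distant changes is limited, and neither their frequency nor their maximum distance is known. Your lines may all be fine. If one with clean sequence still sleeps abnormally, test it over a spanning deficiency and independent alleles, and sequence a wider region if the defect maps to the locus.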